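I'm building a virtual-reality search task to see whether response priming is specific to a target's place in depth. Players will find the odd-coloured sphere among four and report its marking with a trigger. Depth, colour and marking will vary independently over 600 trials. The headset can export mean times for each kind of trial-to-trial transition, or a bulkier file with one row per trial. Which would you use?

Those means preserve just one step of history. Whenever a lasting effect is summarised at a single delay, you lose the ability to ask whether its reach differs at other delays. Your summary might show no benefit after a depth change, and you'd announce that priming never crosses depths, having discarded the data that could disagree.

Take the rows, errors included. On flat displays, priming can appear locked to position one trial back but surface elsewhere from two or more back. The evidence is modest and the cause unknown, so whether depth behaves that way is open. Find out by fitting roughly eight lags simultaneously and testing the cross-depth benefit at lag one and over an older window chosen in advance. Save the target coordinates too, so that you can compare AIC for transfer that weakens with distance, transfer everywhere, and no transfer.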